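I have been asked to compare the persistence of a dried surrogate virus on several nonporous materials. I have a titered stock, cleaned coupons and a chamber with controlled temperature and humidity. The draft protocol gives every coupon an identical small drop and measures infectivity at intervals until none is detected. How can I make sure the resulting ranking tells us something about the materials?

First decide whether spreading belongs in your answer. For natural splashes it does, so keep identical drops and report their density. Otherwise, match infectious units per wetted area. Even tiny drops bead on hydrophobic materials, making crowded deposits that remain detectable longer.

Measure each footprint from a scaled photograph, then calculate density as concentration × volume / wetted area. Pick a target several logs above detection. The best way to reach it is to hold the same dose and volume within equal marked areas. Failing that, use concentration = target density × footprint / volume, and report doses and drying times. Give each material a tenfold lower density as well.

Fit log titer against log time, allowing curvature and omitting time zero, and estimate the crossing of a common detection limit with confidence intervals. Plot those times against density on log axes. Materials lying on one curve probably differ through density, while offsets suggest additional effects.

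Evidence beyond glass and coated glass is lacking, so check on one material that two equally dense deposits of different sizes last similarly long.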